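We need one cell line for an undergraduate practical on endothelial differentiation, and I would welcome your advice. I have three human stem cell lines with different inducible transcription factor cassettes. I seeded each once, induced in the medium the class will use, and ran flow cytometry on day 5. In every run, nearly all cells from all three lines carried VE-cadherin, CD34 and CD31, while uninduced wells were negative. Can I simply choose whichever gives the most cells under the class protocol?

You can. Extra comparisons matter when a factor is about to be dismissed for poor conversion, because unpassaged cultures or an unsuitable base medium can conceal its ability. That calls for testing several media with and without day 2 replating. All your lines already convert almost completely, so there is no low score to explain.

For each run, multiply the positive fraction by the viable cells harvested and divide by the cells seeded. Choose the line with consistently high yield, and keep the class protocol as written.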